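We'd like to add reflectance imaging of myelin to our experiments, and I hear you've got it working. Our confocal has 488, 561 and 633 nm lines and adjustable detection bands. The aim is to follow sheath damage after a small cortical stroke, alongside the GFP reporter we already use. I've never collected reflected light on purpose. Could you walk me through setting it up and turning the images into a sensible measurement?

Your lines suit spectral confocal reflectance microscopy (SCoRe). Center a band about 5 to 10 nm wide on each laser, select a partial mirror or the beam splitter's reflection mode, and remove any notch filters. Use a water immersion objective of NA 1.0 or so and a pinhole of one Airy unit. Start with minimal power and gain, because the coverslip reflection can overload detectors.

Practice on healthy layer 1, taking 1 µm steps through the top 50 to 100 µm. Each wavelength lights up different patches, which merge into continuous fibers. Collect GFP sequentially. If there's a bright central spot from the optics, zoom in and pan away from it.

For analysis, subtract background, combine the three channels with fixed weights, and register to a prestroke baseline. Trace sheaths at baseline, then measure the fraction of each path that stays reflective, using a threshold rule set on controls. Score blind, bin by distance from the infarct, and treat the mouse as your replicate.

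Lost reflectance doesn't always mean lost myelin, since sheaths can lose compaction and persist. Steeply angled fibers barely reflect, edema and blood obscure signal, and debris can shine. Keep the head angle consistent, include a distant reference field each session, compare with GFP, and validate a subset with MBP staining.

If your GFP is membrane-tethered, sheaths that lose their axons can become bright pieces joined by dim membrane that confocal may miss. Treat their GFP lengths as likely lower bounds, and check some gaps with two-photon imaging at 920 nm if you can.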